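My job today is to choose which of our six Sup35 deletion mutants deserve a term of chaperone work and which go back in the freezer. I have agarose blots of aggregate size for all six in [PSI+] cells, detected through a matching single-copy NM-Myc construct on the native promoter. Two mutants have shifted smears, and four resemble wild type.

Most people would start by shelving the four unshifted mutants. I could lose a real hit that way, because co-expressed NM can cancel a size difference even when copy number, promoter and mutation are so carefully controlled. This is known for just one deletion, so the four may really be normal. To find out, I will compare all six with wild type without NM-Myc, at matched protein levels, and choose from those blots. Any tag for the chaperone work goes on full-length Sup35 and must first reproduce the untagged result.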